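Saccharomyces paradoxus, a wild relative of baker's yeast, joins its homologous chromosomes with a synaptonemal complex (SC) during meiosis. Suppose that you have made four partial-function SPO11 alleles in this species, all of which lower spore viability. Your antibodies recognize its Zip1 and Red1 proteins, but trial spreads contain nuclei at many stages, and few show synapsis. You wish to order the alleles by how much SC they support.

Compare the alleles in cells that are free to leave prophase, and match their stages by staining.

Deleting NDT80 would collect more prophase nuclei, but it can change the trait being measured. During a long arrest, a mutant that rarely synapses may acquire SC in nearly every nucleus, probably because weak Spo11 goes on breaking DNA. Other alleles gain almost nothing, so even identical arrests can rearrange the order. An arrested wild type gives no warning, since its recombination hardly changes.

1. Construct isogenic diploids homozygous for each allele, with intact NDT80 and no other prophase block.
2. Sporulate them at one constant temperature, because many spo11 alleles are weaker in the cold.
3. Follow each strain through a pilot time course, and harvest when Red1-positive nuclei and SC peak.
4. Stain spreads for both proteins. Choose at least 100 nuclei per sample by Red1, which builds up in prophase and is gone by the first division. Search additional spreads if they are scarce.
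5. Score zero or one Zip1 line as no SC, since a polycomplex (a Zip1 aggregate) can look linear. Score two or more lines as partial SC, and lines throughout the nucleus as full SC.
6. Calculate the frequency of synapsis as (partial + full) / Red1-positive nuclei, and its completeness as full / (partial + full).
7. Confirm the order at neighboring time points, and check that it roughly follows crossing over in unarrested cells at the same temperature. Use a physical assay or spo13 dyads, because selecting fully viable tetrads can roughly double the estimate in severe mutants.

The evidence for this bias comes from long, cold arrest in one slow S. cerevisiae background, and the extra breaks are inferred. To learn its size in S. paradoxus, run arrested strains beside their NDT80 counterparts as a separate experiment.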